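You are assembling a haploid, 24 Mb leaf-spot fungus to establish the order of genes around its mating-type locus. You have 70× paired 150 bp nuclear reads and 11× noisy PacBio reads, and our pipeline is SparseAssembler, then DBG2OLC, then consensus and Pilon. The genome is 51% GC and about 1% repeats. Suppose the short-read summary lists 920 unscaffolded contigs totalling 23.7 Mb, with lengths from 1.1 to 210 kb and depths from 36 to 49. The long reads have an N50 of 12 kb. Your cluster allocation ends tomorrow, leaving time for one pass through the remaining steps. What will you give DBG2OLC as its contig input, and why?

Your 920 contigs average about 26 kb and cover nearly 99% of the expected genome. The missing 0.3 Mb works out to roughly 300 bases per break, close to what the small repeat fraction could explain. That looks like mostly unique sequence interrupted by short obstacles.

DBG2OLC recognizes contigs within each long read and uses those shared anchors to find overlaps. It therefore needs accurate contigs without speculative joins. Yours are unscaffolded, so there are no guessed gaps to undo.

Does the depth suggest trouble? A range of 36 to 49 seems low beside 70×, but assemblers commonly report k-mer depth. With a k near 50, a 150 base read supplies about 100 k-mers, bringing 70× down to about 47× before errors. A collapsed two-copy repeat should sit near 85×, and a mitochondrial contig would usually be much higher. Neither appears, and there is no low-depth tail suggesting contamination. A depth filter has nothing obvious to remove.

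Next consider whether the shortest contigs can be recognized in noisy reads. At 85% accuracy, about 6% of 17 base words survive intact, so even 1.1 kb offers roughly 65 matches. Discarding such contigs would sacrifice usable anchors and widen the gaps.

At the other extreme, many reads will lie wholly within one large contig and contribute no join. That is harmless for gene order, which the contig already supplies. The useful reads cross the breaks, and reads around 12 kb are much longer than a typical break plus its anchors. At 11×, I would expect several across most junctions, although a few will be missed. Chopping the contigs would discard established continuity, and rebuilding them would spend your remaining time without addressing an evident defect. Haploidy also removes the problem of competing mating-type alleles.

Give DBG2OLC the complete SparseAssembler contig file, unchanged, and continue through consensus and Pilon. Afterward, check that any join near the mating-type locus is spanned by several independent long reads, since polishing cannot be relied on to correct gene order. I am confident in that input, and reasonably hopeful that the locus will emerge in one piece.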